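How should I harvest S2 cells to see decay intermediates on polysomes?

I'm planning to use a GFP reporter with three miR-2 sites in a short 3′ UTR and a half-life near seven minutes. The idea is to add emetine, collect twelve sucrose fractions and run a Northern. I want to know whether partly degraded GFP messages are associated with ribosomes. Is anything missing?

Best answer: Stop transcription briefly before the emetine goes in. With an unstable microRNA reporter in S2 cells, emetine alone gives fragments so faint that an ordinary exposure can miss them. With a short shutoff first, they are prominent. The likely reason is that intact mRNA is no longer replenished, so fragments make up more of what remains.

1. Prepare parallel cultures with your reporter and a version with mutated miR-2 sites. The mutant should give far fewer fragments.
2. Add actinomycin D to 5 µg/mL for about one half-life, seven minutes in your case. A treatment this short leaves the bulk S2 polysome profile unchanged.
3. Add emetine to 100 µg/mL and wait ten more minutes.
4. Harvest, run the gradients and blot the fractions. Allow for a weaker full-length band after seventeen minutes without transcription.
5. Probe the 5′ and 3′ parts of GFP separately. Look in the polysome fractions for shorter RNA detected only by the 3′ probe, which indicates loss of the 5′ end.

This timing is a practical start and hasn't been shown to beat other schedules. It is also unresolved how much fragment signal develops while the ribosomes sit frozen.

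If you want to tune it, compare actinomycin D with vehicle over the whole treatment period, giving each emetine either for the last ten minutes or only at rapid, cold lysis. Confirm that polysomes survive, and compare fragment-to-full-length ratios on one blot. Drop the shutoff if vehicle gives clear fragments, and otherwise keep it if it reproducibly raises the ratio. Call fragments that need the incubation emetine-dependent, since the drug could be either creating or preserving them. If none appear, try other intervals or a ligation assay.

For your first gradient, go with seven minutes of actinomycin D followed by ten of emetine.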